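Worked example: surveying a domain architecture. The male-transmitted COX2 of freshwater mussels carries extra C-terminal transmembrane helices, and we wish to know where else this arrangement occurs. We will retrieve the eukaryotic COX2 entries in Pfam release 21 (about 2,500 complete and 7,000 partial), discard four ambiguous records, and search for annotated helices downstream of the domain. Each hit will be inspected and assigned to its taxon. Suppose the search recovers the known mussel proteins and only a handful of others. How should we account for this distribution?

Pfam recognises domains by matching sequences to profile models, and displays predicted transmembrane segments alongside them. Ordinary COX2 has two N-terminal helices followed by a copper-binding domain in the intermembrane space, and it ends soon afterwards. Helices downstream of that domain therefore mark a real departure from the usual layout.

A search can only find such helices if the record reaches the C-terminus, so we should ask whether the 7,000 partial entries make the arrangement look artificially rare. Many of them cannot tell us either way. However, if extensions were common, they would turn up repeatedly among the roughly 2,500 complete proteins. A handful of other hits is on the order of a few per thousand even against that smaller total. The four discarded records are too few to alter the picture.

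We conclude that the arrangement is rare among sampled eukaryotes. The simplest account is that it arose in the male-transmitted lineage of freshwater mussels and was inherited by their descendants. Hits in distant taxa that survive inspection are best read as independent acquisitions, for example through a lost stop codon, an insertion or a gene fusion. A single ancient origin would require losses in a great many intervening lineages.

The mussel extension is thus a derived specialisation. Its retention in a genome passed through sperm suggests a reproductive role, although the distribution alone does not identify its function.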